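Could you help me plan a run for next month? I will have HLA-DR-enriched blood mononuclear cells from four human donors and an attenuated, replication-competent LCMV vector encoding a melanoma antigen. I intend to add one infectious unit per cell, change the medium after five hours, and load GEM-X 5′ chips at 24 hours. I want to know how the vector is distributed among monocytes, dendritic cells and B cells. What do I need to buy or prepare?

You need no extra capture reagents. Although the vector's RNA lacks a poly(A) tail, the kit's own oligo-dT primer picks it up. Custom primers might raise sensitivity, but your question can be answered without them.

The essential preparation is a reference containing the human genome, the four LCMV genes and your antigen transgene. With a human-only reference, viral reads go uncounted.

Set up a mock beside each donor's exposed culture, sequence to at least 30,000 reads per cell, and align all eight samples to that reference. Score a cell as positive when any vector gene appears, then divide positives by total cells within each donor and cell type. Expect roughly a third of monocytes, a tenth to a third of dendritic cells and about 1% or fewer of B cells, with large donor differences.

Mocks should be negative. They cannot show free viral RNA, so examine empty droplets and lymphocytes in the exposed samples too, and try a stricter cutoff if background is appreciable.

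Because positives may reflect engulfed particles or abortive infection, report them as cells containing vector RNA.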